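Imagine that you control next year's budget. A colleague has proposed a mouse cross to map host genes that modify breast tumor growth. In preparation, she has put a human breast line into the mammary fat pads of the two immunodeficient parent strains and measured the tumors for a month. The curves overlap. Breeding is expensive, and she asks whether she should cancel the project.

Before deciding, have her randomize matched females of both strains to flank or fat pad at one dose. She should model log volume on strain, site, time and their interactions, with mouse as a random effect, then test strain by site and estimate each site's strain ratio.

Why? Her null belongs to the fat pad. Strain differences can surface only under the skin, while a stromal gene's effect can surface only in the gland. We know this from just one line, so she must check hers. Canceling now could discard a trait she could map in the flank.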